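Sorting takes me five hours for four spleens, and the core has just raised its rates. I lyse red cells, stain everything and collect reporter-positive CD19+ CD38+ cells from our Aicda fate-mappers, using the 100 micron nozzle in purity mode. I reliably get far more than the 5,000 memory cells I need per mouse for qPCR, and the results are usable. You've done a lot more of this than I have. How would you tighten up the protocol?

Enriching saves the most time, but check your gate first. Constitutive Aicda-cre can label developing B cells, so many of your "memory" cells may be naive. This varies between labs and reporters, so compare labeling in your T2 transitional and mature cells. Similar percentages mean the label alone barely selects memory.

1. Deplete with biotinylated anti-IgD, CD3, CD11b and Ter119 plus streptavidin beads, which also replaces lysis. If IgD-positive memory matters, omit anti-IgD and accept less enrichment.
2. Filter and resuspend at 10 to 20 million cells per mL with 2 mM EDTA and a viability dye.
3. Unless transitional labeling is negligible, also require IgG or IgA, or for unswitched memory, CD73, CD80 or PD-L2 with marginal zone cells excluded. You will lose marker-negative memory.
4. Keep purity mode, but try the 70 micron nozzle at 10,000 to 15,000 events per second.
5. Stop at 5,000 cells, plus a backup tube, sorting directly into lysis buffer.

Split one spleen first to compare recovery and qPCR with and without enrichment, using the same gate. I would then book 90 minutes. If you're midway through a study, stop collecting earlier to keep samples comparable, and collect the stricter gate alongside.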